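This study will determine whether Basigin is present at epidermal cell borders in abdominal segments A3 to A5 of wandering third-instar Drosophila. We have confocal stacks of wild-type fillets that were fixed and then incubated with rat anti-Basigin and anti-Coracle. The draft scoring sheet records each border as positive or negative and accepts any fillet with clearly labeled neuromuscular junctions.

The existing stacks will not be scored, because fixing first can leave epidermal Basigin undetectable while neuromuscular junctions stain brightly. Those junctions will be dropped as an acceptance criterion.

New fillets will receive primary antibody before fixation, at 1:100 in detergent-free saline for 15 minutes at room temperature. Three 3-minute PBS rinses and 18 minutes in 4% paraformaldehyde will follow. Subsequent buffers will contain Tween-20 instead of Triton X-100, as this antibody reportedly requires. Borders will be scored against identically imaged no-primary controls, and the pattern checked against a GFP trap.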